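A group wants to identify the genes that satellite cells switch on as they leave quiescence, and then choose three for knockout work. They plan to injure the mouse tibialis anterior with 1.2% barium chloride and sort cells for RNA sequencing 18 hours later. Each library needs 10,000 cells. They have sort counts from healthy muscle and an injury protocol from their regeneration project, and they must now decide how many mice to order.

Set the injection at 10 µL per muscle before calculating anything. Barium chloride injury kills satellite cells as well as fibres, and even this volume removes about half by 18 hours. The 50 µL often used for regeneration kills many more and postpones division. Libraries would then represent a scarce, lagging remnant, which could mislead the choice of genes.

Next, budget from injured muscle, since healthy counts overstate the supply:

Muscles per library = cells required ÷ conservative yield per injured muscle.

With a starting allowance of 1,800 cells, 10,000 ÷ 1,800 rounds up to six muscles, or six mice per library if one leg is injected. Multiply by the number of replicates and add uninjured controls.

The allowance rests on limited evidence from young adults, so replace it with your own pilot yield before ordering. In that pilot, stain for Pax7 to confirm survival and inspect several levels of the muscle. Undamaged patches would add resting cells to the libraries, and should be corrected through needle placement before any increase in volume.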